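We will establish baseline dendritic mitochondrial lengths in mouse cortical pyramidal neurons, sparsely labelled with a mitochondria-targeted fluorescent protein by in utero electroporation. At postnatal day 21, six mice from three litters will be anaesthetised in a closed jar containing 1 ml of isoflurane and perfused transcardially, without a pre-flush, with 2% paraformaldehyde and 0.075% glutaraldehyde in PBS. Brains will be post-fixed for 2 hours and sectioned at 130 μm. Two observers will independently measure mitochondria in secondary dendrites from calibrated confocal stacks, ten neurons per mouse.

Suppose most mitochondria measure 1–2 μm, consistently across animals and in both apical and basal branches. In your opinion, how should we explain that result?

What I'd be measuring is the length of continuous fluorescence at the moment fixation took hold. Dendritic mitochondria in living cortical pyramidal neurons are typically elongated, often several micrometres or more, so a predominance of 1–2 μm objects makes me ask what could have shortened them.

The jar is my main concern. One millilitre of isoflurane yields roughly 200 ml of vapour, enough in a small jar to approach saturation at about 30%, against the few percent used for controlled induction. The mouse won't consume much of the jar's oxygen, but that vapour could dilute it to around 15%, and the overdose rapidly depresses breathing and circulation. The brain's oxygen reserve lasts only seconds, and energy failure can bead and fragment mitochondria within minutes. Time in the jar plus opening the chest plausibly provides that interval. Only two or three breaks in a 5 μm tubule would give the observed lengths.

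Could fixation or imaging do the same? Glutaraldehyde cross-links quickly and omitting the flush shortens the delay, so the fixative is a less likely culprit, although it will faithfully preserve earlier damage. Sections of 130 μm truncate few mitochondria, and confocal blur tends to join neighbours.

If short mitochondria were absent in life, would anything in these results look different? Probably not, because every mouse receives the same insult throughout its cortex. Agreement across animals, branches and observers fits an artefact just as well as a true baseline.

My likeliest explanation is hypoxic fragmentation before fixation, so I wouldn't adopt 1–2 μm as the normal length. I'd use vaporiser-controlled isoflurane in flowing oxygen or air, keep the mouse breathing until thoracotomy and perfuse immediately with the same fixative. Compare that directly with the jar method, where I'd expect controlled anaesthesia to give substantially longer mitochondria.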